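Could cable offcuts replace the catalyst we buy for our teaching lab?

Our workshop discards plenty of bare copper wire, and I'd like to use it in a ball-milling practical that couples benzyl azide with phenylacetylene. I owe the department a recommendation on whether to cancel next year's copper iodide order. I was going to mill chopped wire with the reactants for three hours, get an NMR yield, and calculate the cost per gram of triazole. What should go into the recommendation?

Your costing will only be as good as the yield behind it, so vary two things first: sodium ascorbate and milling time.

Copper metal can look feeble in a short run and still be a useful catalyst. Mesh alone converts a bulky tetraphenylethene azide and propiolamide to only about a tenth of the possible triazole in three hours. Ascorbate approximately triples that, and extending the ascorbate reaction to eight hours multiplies it by more than two again. I wouldn't promise the same for wire and your small molecules, but checking is cheap.

1. Confirm that the azide is thermally and mechanically stable enough to mill. Remove all residual sodium azide, as it gives explosive products with copper or dichloromethane.
2. Rinse the wire in 1 M HCl, then water, then acetone. Dry it and chop it evenly, using one batch throughout.
3. Prepare four 1.5 mL steel jars, each holding five 3 mm balls, 0.025 mmol of alkyne, 1.5 equivalents of azide and 25 µL of dichloromethane. Borrow the mesh loading as a starting point, with wire at eight times the alkyne's mass.
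4. Put 5.0 mg of sodium ascorbate, or 1.0 equivalent, into two jars. Its role may be to supply and preserve Cu(I), or it may be mechanical; you would read the comparison the same way regardless.
5. Run at 30 Hz, stopping one jar with ascorbate and one without at three hours, and the remaining two at eight.
6. Extract each and measure the NMR yield against an internal standard. Compare jars at equal times to judge the additive, and jars of equal composition to judge the extra hours.
7. Keep each change that makes a clear difference, and include its price in reagent or mill time in your cost per gram.

If neither eight-hour jar gives a useful yield, keep the copper iodide order. If the best wire conditions are cheaper and fit your timetable, recommend wire for a practical at that scale.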